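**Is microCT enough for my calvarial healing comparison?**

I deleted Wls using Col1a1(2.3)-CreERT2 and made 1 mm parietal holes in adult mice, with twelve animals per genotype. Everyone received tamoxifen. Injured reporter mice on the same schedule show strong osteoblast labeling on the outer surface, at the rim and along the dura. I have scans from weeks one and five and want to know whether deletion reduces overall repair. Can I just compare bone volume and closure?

**Best answer**

Bone volume around a skull defect adds together growth at three sites: the outer periosteal surface, the leading edge and the dural surface. The dural side usually supplies more than half of the new bone in this model. That causes trouble with a driver such as SMA-CreERT2, which barely reaches it. Unaffected dural bone can then mask a loss elsewhere, and you need to trace each site separately on sections.

Your reporters show recombination at all three sites under the schedule you actually used. There is no large untargeted source of new bone to dilute the effect, so go ahead with microCT.

Place an identical volume of interest around every defect, including a fixed margin to capture growth on the surrounding surfaces. Keep scan settings and thresholds constant, and analyze blind to genotype. Compare the change in bone volume from week one to week five, with the mouse as the unit, and report the difference with its confidence interval. Give closure alongside it, expecting these holes to remain mostly open.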